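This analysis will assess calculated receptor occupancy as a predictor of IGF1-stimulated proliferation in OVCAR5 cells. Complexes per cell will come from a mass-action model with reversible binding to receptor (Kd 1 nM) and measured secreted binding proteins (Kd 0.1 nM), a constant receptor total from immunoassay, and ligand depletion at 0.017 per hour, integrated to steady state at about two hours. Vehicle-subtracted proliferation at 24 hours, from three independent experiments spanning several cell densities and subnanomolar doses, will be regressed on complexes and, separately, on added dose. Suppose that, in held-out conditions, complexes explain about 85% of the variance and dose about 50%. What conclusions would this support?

My first question is whether the receptor total can stay constant, since IGF1 can drive receptor internalisation and degradation. With a Kd of 1 nM, subnanomolar doses and tighter binding proteins competing, only a minority of receptors will be occupied. IGF1 receptor also recycles and generally turns over across many hours, so I expect little loss within two. A uniform overestimate would only rescale the regression slope. To change the comparison, loss would need to be large and uneven across conditions, which seems unlikely.

I also wonder about predicting a 24-hour response from early binding. Depletion at 0.017 per hour removes about 3% by two hours and a third by 24, so the early plateau is a reasonable index of exposure.

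Could density explain the advantage? Complexes incorporate density-dependent information that dose lacks. Vehicle subtraction at each density removes baseline differences, although crowding could still alter responsiveness, which limits causal claims.

I would conclude that calculated occupancy predicts proliferation substantially better than added dose within this range, leaving about 15% of held-out variance unexplained rather than 50%. This supports the view that cells respond to the IGF1 available to their receptors after sequestration by binding proteins. It does not validate absolute complex numbers or prove that mechanism, which an IGF1 analogue that evades binding proteins could test.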